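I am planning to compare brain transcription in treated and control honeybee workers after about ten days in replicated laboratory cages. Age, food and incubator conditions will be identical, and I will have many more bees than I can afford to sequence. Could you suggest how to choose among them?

Most people pick any bees of equal age, but equal age does not ensure equal maturity. Cages develop unequal shares of nurse-like and forager-like workers, whose brain differences can dwarf a treatment's. Collect extras randomly and profile each abdomen's cuticular hydrocarbons by GC–MS. Cluster these with known hive nurses and foragers, checking that forager-like bees weigh less and have smaller hypopharyngeal glands. Then match states across groups and include state in your model. Should treatment alter the shares, choose randomly instead and give adjusted and unadjusted estimates.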